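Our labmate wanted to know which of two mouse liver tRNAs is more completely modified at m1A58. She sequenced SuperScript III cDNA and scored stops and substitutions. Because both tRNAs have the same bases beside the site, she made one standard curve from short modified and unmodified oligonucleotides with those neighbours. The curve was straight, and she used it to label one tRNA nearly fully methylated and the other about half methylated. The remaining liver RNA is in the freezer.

The standard curve describes how well the enzyme detects m1A in those oligonucleotides. It does not establish the response in either tRNA. The enzyme can insert the correct T opposite m1A and carry on, and sites with matching neighbours can hide very different shares of their methylation this way. The apparently half-methylated tRNA could be the more completely modified one.

She should first return to the counts. The arrest rate a is the number of reads ending at the 3′ neighbour divided by all reads covering that neighbour. With m as the mismatch fraction at position 58, the signal is s = a + (1 − a)m.

Next she should confirm its identity and correct for background, since other modifications can imitate m1A. A methyltransferase knockout is ideal where viable. Otherwise, demethylase-treated RNA gives a less specific control. Provided stopped and extended cDNAs are recovered equally, each corrected signal places occupancy between s and 100%. These ranges do not support even a provisional ranking.

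The frozen RNA can settle the question. She should purify each tRNA, digest it to nucleosides and run LC-MS with an isotope-labelled internal standard. Multiplying m1A/A by the number of adenosines in the molecule gives m1A per tRNA. If either carries a second m1A, she must isolate fragments separating the sites and check that their values add up to the intact total. With errors of roughly 10%, small differences will remain unresolved.

Finally, dividing s by measured occupancy gives a detection probability for each tRNA. She can reuse it for semi-quantitative work on that site, but must recalibrate if the enzyme or conditions change.

Evidence for this effect is limited and comes from rRNA, with folding a suspected but untested cause. Comparing her two probabilities will reveal its size here.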